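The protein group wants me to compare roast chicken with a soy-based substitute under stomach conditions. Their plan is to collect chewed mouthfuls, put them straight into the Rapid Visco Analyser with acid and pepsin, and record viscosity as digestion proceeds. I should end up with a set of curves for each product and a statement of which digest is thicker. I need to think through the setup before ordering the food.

The samples enter the cup as chewed masses, and that is what catches my attention. With cereals, the paddle tows such a mass around the smooth cup and mixing is poor. The evidence is only passing mention, and nothing is established for meat or soy, but I cannot simply assume that my curves will represent mixed digests.

I will cut short a first run of each product and look for a wad travelling with the paddle. If I find one, I will try what works for bread: three plastic baffles, each 1 × 1 × 50 mm, set upright at equal distances around the wall, leaving the standard paddle about 1 mm of room. Since these foods are different, I will need a second look to confirm mixing.

The altered cup would give comparative viscosities only. Any spikes might be pieces snagging at the strips, so I would not report their end as a digestion time.

If neither product drags, I keep the smooth cup. If either does, both go in the baffled cup at fixed settings once I have seen it mix them.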